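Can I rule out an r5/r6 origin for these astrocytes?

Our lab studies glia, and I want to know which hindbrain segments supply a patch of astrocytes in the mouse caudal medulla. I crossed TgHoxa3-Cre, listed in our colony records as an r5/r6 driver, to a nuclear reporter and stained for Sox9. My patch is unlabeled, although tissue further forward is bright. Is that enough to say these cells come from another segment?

Best answer: Not yet. TgHoxa3-Cre recombines r5 and rostral r6 but misses caudal r6, however bright the forward tissue looks. Cross MafB-Cre, which includes all of r6, and Egr2-Cre, which marks r3 and r5, separately to your reporter. Labeling with all three indicates r5, with only MafB-Cre and TgHoxa3-Cre rostral r6, and with MafB-Cre alone probably caudal r6, provided your astrocytes do not switch Cre on later. These boundaries rest on limited evidence from neurons, so map them in embryos. Exclude r5/r6 only if MafB-Cre has verified coverage and leaves your patch unlabeled.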